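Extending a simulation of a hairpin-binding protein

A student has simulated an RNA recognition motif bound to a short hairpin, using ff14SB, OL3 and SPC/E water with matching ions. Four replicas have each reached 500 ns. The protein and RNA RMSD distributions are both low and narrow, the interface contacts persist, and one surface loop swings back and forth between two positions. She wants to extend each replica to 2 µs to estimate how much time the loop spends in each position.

Motion in such complexes is sometimes damage caused by the water model. Polarizable O3P with ff19SB/OL3 can disorganize protein loops within hundreds of nanoseconds, and OPC can disrupt interfaces and intricate RNA folds over microseconds. These runs, however, already use ff14SB/OL3 in SPC/E, the combination against which such damage would be checked, so there is no reason to change solvent. The student should extend all four replicas and keep monitoring contacts as usual. She can then assign each frame to a loop position and report the fractions with their spread across replicas.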